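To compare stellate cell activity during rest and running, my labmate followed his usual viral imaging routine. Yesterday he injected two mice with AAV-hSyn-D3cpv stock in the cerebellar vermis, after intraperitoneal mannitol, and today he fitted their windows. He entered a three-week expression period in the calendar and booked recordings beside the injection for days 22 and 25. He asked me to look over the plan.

I told him to rebook now, because those cells may be dead by day 22. They should be bright by days 3–4, and even with mannitol may last only until about day 12, compared with day 6 without it. Taking day 10 as his deadline and subtracting the three-day gap gives a latest start of day 7. Once the mice have recovered, he can habituate them and record on days 6 and 9. These timings are thinly supported, so he should check for beaded axons at each session and three days afterward.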